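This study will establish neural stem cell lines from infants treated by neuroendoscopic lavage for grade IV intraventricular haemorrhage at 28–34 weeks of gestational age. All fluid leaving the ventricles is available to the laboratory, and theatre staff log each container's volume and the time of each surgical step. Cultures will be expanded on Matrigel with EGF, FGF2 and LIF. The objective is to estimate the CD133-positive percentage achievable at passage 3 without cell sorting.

The primary analysis will use only cultures grown from the first syringe of haemorrhagic CSF, collected before irrigation. No lavage will be added to them. Processing all the fluid together would probably understate achievable purity, because lavage yields cultures with less than half the CD133-positive share, despite expansion in stem cell medium.

Eligibility will be confirmed from the theatre log before staining. A specimen drawn after Ringer's solution has entered will be classed as lavage, even if it was the first container received. Each fraction will be centrifuged separately at 370 × g for 10 minutes and maintained under identical conditions.

We will report each infant's CD133-positive percentage among live single cells, together with the mean and its confidence interval. CD45 staining will check for leukocytes, and failed cultures will be listed.

Because support for this choice comes from limited experience, a secondary analysis will calculate first-draw percentage minus lavage percentage within each infant at passage 3. Total cell yield will be reported separately, since higher purity need not mean more cells.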